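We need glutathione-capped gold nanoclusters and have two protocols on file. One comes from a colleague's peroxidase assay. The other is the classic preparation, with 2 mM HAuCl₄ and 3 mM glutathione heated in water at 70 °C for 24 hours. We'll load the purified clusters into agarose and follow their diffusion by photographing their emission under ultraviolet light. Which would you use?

Whenever you inherit a synthesis, ask what it was meant to deliver, because conditions that serve one property can shortchange another. These clusters offer a strong example. The classic mixture sits near pH 2, whereas adding NaOH to pH 10 before heating gives about 30 times the peroxidase-like activity in an acidic tetramethylbenzidine assay. Someone copying the classic route to make a catalyst loses most of the possible signal.

That penalty requires a measurement that depends on catalysis. Yours records emitted light, which is exactly what the classic preparation was developed for, and a faster catalyst need not be a brighter tracer.

Use the second protocol as written. Mix the gold and glutathione, leave the pH where it falls, heat for the 24 hours, and purify the clusters for your gels.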